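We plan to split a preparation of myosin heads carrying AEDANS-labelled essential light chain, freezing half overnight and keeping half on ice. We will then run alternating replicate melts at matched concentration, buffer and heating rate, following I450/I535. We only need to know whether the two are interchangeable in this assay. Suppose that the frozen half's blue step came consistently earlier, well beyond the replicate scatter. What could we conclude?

With a dye on one subunit of a complex, I would normally pause over what the step means. A subunit that comes loose makes its own environment for the probe, so a blue shift need not mean burial in denatured protein. This light chain can be bluer free than bound, and your step probably reflects its release as the regulatory domain melts.

That ambiguity causes errors when a conclusion depends on naming the molecular event. Yours depends only on whether two portions of one preparation give the same curve under the same conditions. Whether the step arises from release, unfolding or aggregation, a reproducibly different midpoint means that they don't.

You could conclude that frozen and ice-stored heads are not interchangeable in this assay. Fit the curves as usual, and report the difference in midpoint with its uncertainty.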